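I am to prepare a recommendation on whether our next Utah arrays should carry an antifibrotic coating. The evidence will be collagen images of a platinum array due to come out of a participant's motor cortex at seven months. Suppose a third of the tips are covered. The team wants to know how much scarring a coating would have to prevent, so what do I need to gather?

My recommendation depends on that third being scar, and collagen can't tell me so. Tips removed from human cortex can carry the person's own pia, which was there before any coating could have acted.

So the first thing I need is the surgeon's photograph of the cortex before insertion, and I must ask that nobody clean the array. I'll collect second-harmonic images from the side and facing the tips, exciting at 920 nm and detecting near 460 nm. Then I'll trace the vessels and lay them, with the electrode grid, over the photograph. Wherever the paths coincide, the covering contains pia, though there could be scar in it too.

I also need spike amplitudes for those electrodes through the final session. Large spikes would argue that they did penetrate. Spikes lasting until just before surgery would favor pia shifting during extraction. If they faded, the array might have backed out, a failure I mustn't dismiss.

I'll list matched tissue as containing pia and the rest as of unknown origin, and I won't recommend a coating on coverage alone.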